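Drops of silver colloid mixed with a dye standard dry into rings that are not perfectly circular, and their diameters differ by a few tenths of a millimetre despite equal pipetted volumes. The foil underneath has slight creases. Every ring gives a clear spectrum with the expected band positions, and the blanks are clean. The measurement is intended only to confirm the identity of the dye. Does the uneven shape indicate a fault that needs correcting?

No, there is nothing to correct. A drying drop's edge catches on creases and small variations in how the foil wets, so slightly irregular rings and diameters differing by a few tenths of a millimetre are normal. Shape affects where the silver and dye collect, and hence the intensity, but identification rests on the band positions and overall pattern. Yours match and the blanks are clean, so carry on.

Keep measuring on the rim, where the signal is usually strongest, and refocus at each position because the foil is uneven. If you later need concentrations, tape smooth foil to a glass slide, average several positions per ring and add an internal standard.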